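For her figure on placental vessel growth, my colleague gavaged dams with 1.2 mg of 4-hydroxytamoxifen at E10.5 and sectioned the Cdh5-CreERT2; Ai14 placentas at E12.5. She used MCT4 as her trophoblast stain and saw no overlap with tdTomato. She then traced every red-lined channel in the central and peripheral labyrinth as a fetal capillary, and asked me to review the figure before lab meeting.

Add MCT1 alongside MCT4 and reimage by confocal microscopy. MCT4 marks syncytiotrophoblast II, the very layer this pulse leaves unlabeled. MCT1-positive syncytiotrophoblast I and sinusoidal giant cells do acquire tdTomato, along with most fetal endothelium and about 70% of hematopoietic progenitors. Your tracings therefore probably include maternal blood spaces and overstate the fetal vasculature. Look for a tdTomato-negative MCT4 band between two red compartments, then retrace capillaries using Endomucin or CD34 on adjacent sections. Evidence is limited and the size of the error is unknown, so check it in your own tissue.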